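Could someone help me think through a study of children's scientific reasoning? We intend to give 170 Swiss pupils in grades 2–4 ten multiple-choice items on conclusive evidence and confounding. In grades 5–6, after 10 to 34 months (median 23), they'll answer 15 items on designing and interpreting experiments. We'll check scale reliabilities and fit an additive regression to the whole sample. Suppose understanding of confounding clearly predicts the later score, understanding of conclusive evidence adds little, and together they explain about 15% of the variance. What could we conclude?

Follow-up ranging from 10 to 34 months raises the possibility that prediction is stronger in children retested sooner. If so, the pooled slope would be roughly an average of stronger and weaker slopes, which would not itself create an association. To change the conclusion, prediction would have to vanish at typical intervals and be very strong in the remaining children. Individual differences in school-age reasoning are fairly stable, so gradual weakening is more likely. Both predictors also share each child's interval, making it an unlikely explanation for their difference.

Starting grade is related to the interval, since older pupils probably score higher initially and are retested sooner. However, everyone takes the later test in grades 5–6, which limits how much age can drive both scores. Grade alone would need correlations of roughly 0.6 with each to produce the observed multiple correlation of about 0.39, which is implausible for the outcome. Adding grade and interval to the model is a simple check and will probably change the estimate only modestly.

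Ten items split between two scales also provide limited precision. A conclusive-evidence scale that was much less reliable, or near ceiling, could contribute little for measurement reasons. The planned reliability checks and the score distributions will show this, and similar formats give no particular reason to expect a large imbalance.

The reasonable conclusion is that early understanding of confounding modestly predicts skill in designing and interpreting experiments about two years later, while the conclusive-evidence score offers little additional prediction. Explaining 15% of the variance is meaningful for such brief measures, though insufficient for forecasting individual pupils. The result is consistent with understanding of confounding being a precursor of experimentation skill. It does not establish causation, independence from reading or general ability, or that understanding conclusive evidence is developmentally unimportant.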